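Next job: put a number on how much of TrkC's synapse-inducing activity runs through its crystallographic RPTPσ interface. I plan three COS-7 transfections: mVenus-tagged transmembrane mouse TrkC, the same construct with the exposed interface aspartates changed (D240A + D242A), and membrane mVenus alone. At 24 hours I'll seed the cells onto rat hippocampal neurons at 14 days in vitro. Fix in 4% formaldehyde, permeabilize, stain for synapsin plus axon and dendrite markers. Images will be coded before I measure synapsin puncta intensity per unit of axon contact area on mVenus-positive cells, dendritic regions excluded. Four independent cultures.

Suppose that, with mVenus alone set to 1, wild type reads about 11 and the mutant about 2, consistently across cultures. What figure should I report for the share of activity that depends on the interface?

If I picture the mutant TrkC being made, its first test is folding and leaving the endoplasmic reticulum. Retained protein would still glow, so poor delivery could masquerade as lost binding. But explaining this drop would take a severe surface deficit, and two exposed aspartates changed to alanine are unlikely to cause one. Surface staining would be a useful confirmation.

Next, its COS-7 cell is lifted and transferred. Trypsin, if used, could clip the ectodomain, but both constructs get the same treatment and are replenished during a typical day of coculture. An axon then meets a sustained display of TrkC and gathers vesicles, which fixation preserves. Native synapses could inflate that signal, but excluding dendrites removes most of them, and mVenus alone captures the remaining background.

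That background is what I need to subtract. Wild type induces 11 − 1 = 10 units and the mutant induces 2 − 1 = 1, so the share lost is 9/10.

I would report that about 90% of TrkC's synapsin-clustering activity above background depends on this interface in the coculture assay, calculating it per culture for the interval. The remaining 10% could be residual RPTPσ binding, so it doesn't establish a second pathway.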